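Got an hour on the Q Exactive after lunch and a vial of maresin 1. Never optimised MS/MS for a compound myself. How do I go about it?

Infuse it in negative mode, step through the collision energies, and pick the one that gives the strongest distinctive fragments. Before your slot, make about 1 mL at 100 ng/mL in 50:50 methanol and water, or in your mobile phase at roughly the elution composition. Use glass, keep it cold and dark, and bring a solvent blank.

Spend the first fifteen minutes getting a steady signal. Check that the negative calibration is current, record the blank, then infuse at 5 to 10 µL/min. Start around 3 kV, with the capillary at 275 °C, sheath gas at 10, little or no auxiliary gas and S-lens at 50. Look for the deprotonated ion at m/z 359.223. If it is weak, try 500 ng/mL and minimise any acid. If the full scan shows much water loss at 341.212, lower the S-lens and capillary temperature.

Next, isolate 359.2 with a 1 to 1.5 m/z window, using 17,500 resolution, AGC 2e5, 100 ms maximum injection time and a first mass of about 60. Record 30 seconds each at NCE 10, 18 and 20, then in steps of 5 to 50, with the energy in each filename. Lipid mediator spectra can be nearly constant below about NCE 18, though the edge may differ on your instrument, so if 10 and 18 match, skip the settings between them. Check that the precursor shrinks as you go higher, and that Tune is actually saving data.

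Average the scans and compare absolute fragment intensities. The ions at 341, 315 and 297 are water and CO2 losses shared with isomers, so look for the more characteristic 250 and 221, with 177 as another candidate. I'd expect the best setting around NCE 20 to 30. Repeat in steps of 2 near the maximum, then choose one quantifier and one qualifier. A single energy is usually enough, but use stepped NCE if their optima differ widely.

Leave ten minutes to flush the line with methanol, since leftover standard can contaminate later trace measurements. Save some solution for an LC run too, because you'll need a retention time, and higher gas flows and heat at LC flow rates.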